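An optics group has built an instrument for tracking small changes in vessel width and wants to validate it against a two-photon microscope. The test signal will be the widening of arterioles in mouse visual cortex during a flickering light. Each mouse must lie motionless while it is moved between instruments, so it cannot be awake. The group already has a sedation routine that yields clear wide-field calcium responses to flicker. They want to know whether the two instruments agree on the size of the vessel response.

The design follows from what each instrument receives.

1. A stimulus produces neuronal activity N, which the vessel converts to fractional dilation with some gain g. As a simple model, peak diameter is P = B × (1 + gN), where B is baseline diameter.
2. Rearranging gives the quantity to compare: 100 × (P − B) / B = 100gN. Each instrument adds its own error.
3. Calcium imaging reports on N and says nothing about g. A good calcium response therefore cannot establish that there is any dilation to measure.
4. Chlorprothixene, a common sedative in calcium work, can drive g close to zero while the wide-field signal barely changes. Both instruments would then record mostly noise, and a good device could fail validation. Prolonging the stimulus does not restore the response.
5. The first requirement is thus to preserve g. Remove any chlorprothixene from the routine, including premedication, because its action may carry over into a combination. Induce briefly with isoflurane and maintain about 1% on both instruments. Dilation at this level is typically intact or enlarged.
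6. Above approximately 1.5%, responses reportedly fall, probably because B has already risen and little room remains. Wait for B to stabilise after induction, and suspect excess gas if wide resting vessels respond weakly.
7. Isoflurane postpones P, so a window borrowed from awake mice can underestimate it. Use anaesthetised pilot traces to choose the window and to space trials for full recovery.
8. Average trials from the same vessel segments on each instrument, apply the formula in step 2, and examine the paired differences. Include baseline diameter, onset time and peak time.

The drug evidence is slim, comes from auditory cortex, and is not consistent across labs. Before judging the device, use the reference microscope to confirm that flicker produces dilation clearly greater than the fluctuations in unstimulated trials.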